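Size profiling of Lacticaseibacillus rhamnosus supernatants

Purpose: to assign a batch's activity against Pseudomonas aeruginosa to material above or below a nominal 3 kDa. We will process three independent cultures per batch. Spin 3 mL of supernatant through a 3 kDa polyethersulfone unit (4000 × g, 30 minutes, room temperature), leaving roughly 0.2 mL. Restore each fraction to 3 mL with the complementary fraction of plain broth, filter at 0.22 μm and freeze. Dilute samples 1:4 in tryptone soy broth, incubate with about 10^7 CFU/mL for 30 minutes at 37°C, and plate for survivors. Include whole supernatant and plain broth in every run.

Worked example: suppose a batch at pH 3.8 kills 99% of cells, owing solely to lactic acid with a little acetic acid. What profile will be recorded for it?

Let's follow the acid. Lactic and acetic acids, at 90 and 60 Da, pass freely through a 3 kDa membrane, and polyethersulfone binds a negligible share at these concentrations. We get 2.8 mL of filtrate and 0.2 mL of retentate, both at about the original acid concentration. Roughly 93% of the acid has passed through and 7% stays behind.

Could that remainder make the large fraction look active? We restore it with 2.8 mL of broth filtrate, diluting the acid fifteenfold and buffering it towards the pH of broth. After dilution in tryptone soy broth, almost all of it is dissociated. We would need many times more carryover to kill in 30 minutes.

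Could the small fraction lose its activity? It receives only 0.2 mL of broth retentate, so it keeps 93% of its acid and its pH rises slightly. Sterile filtration and freezing in closed tubes remove essentially nothing, since lactic acid is barely volatile and acetic acid losses are slight. The tryptone soy broth then buffers some acid, but whole supernatant faces the same dilution and still kills 99%. Killing depends steeply on undissociated acid, so we may see somewhat more survivors with the filtrate, but losing most of the kill is unlikely.

We will record activity below 3 kDa. Whole supernatant kills 99%, the restored filtrate kills nearly as well (roughly 90 to 99%), and the restored retentate resembles plain broth. That is the correct size assignment, although the profile alone would not identify the agent as acid.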